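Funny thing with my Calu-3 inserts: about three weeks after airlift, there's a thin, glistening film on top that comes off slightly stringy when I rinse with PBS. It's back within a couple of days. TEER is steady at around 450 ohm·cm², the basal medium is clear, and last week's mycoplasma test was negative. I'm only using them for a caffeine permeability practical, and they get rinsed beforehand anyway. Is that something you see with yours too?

That sounds like mucus, and it's entirely normal for Calu-3 cells. They secrete mucins, particularly MUC5AC, at an air interface, so a glistening, stringy film that returns within a couple of days is just what you'd expect at three weeks. With a steady TEER of 450 ohm·cm², clear medium and a negative mycoplasma test, your cultures sound healthy and ready to use.

For the practical, rinse them all the same way. Add warm HBSS or PBS containing calcium and magnesium, about 0.5 mL for a 12 mm insert, leave it for five to ten minutes, and aspirate gently from the edge. Repeat once if it's still stringy. There's no need to remove every trace, since caffeine crosses a thin mucus layer readily and an overenthusiastic pipette tip does more harm than the mucus would.

Then give them 20 to 30 minutes in transport buffer at 37°C before checking TEER and dosing, as washing and cooling can shift the reading temporarily. Caffeine crosses the cells quickly too, so have the students sample every 10 to 15 minutes for the first hour.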